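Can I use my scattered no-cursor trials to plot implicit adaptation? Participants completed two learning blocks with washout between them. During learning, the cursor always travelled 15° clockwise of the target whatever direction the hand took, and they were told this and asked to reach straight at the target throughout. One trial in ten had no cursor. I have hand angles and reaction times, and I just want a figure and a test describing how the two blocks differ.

Your participants had the same goal on every trial: reach straight at the target, knowing they could not steer the cursor. That makes the no-cursor trials suitable for your figure.

Such trials become misleading when people aim away from the target to counter a rotation and must briefly stop on command. Some aiming can carry over, and since it is greater early in relearning, it can pass for implicit savings. Your task gives them no strategy to recall and no switch to make.

Go ahead as planned. Subtract each person's baseline, average the no-cursor hand angles in matching bins, and plot both blocks with confidence intervals. Compare predefined early and late windows with two-sided paired tests. With only one trial in ten, the early estimate will be noisy, so show the cursor trials too, since they measure the same recalibration. Steady reaction times provide a routine check that people followed instructions.

Describe the washout in the caption and report the block difference as you find it. Explaining that difference would be a separate question, since washout feedback can itself reduce later adaptation.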